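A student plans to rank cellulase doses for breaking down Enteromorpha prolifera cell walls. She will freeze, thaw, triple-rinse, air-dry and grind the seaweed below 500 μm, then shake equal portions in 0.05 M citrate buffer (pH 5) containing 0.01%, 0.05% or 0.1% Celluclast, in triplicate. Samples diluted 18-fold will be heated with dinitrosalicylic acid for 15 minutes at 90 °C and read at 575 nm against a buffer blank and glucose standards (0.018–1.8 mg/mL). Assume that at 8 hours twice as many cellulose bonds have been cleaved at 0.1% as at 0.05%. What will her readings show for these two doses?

Each cleaved cellulose bond creates one new reducing end, and dinitrosalicylic acid responds to reducing ends. Twice the cleavage should therefore give about twice the glucose equivalents.

A buffer blank does not remove sugars brought in by the seaweed or the enzyme preparation, so these could distort the comparison if they rivalled the sugar released. However, freezing, thawing and triple rinsing should wash out most of the seaweed's free sugars, and its intact polysaccharides have very few reducing ends. Whatever remains is shared by the equal portions, so it could trim the ratio but could not reverse the order. The enzyme adds little: 0.1% is roughly 1 mg/mL of product, or 0.06 mg/mL after dilution, and only a small fraction of that could be reducing sugar.

The straightforward expectation holds. Read within the range of her standards, the 0.1% samples will give higher absorbance at 575 nm and roughly twice the glucose equivalents, perhaps a little less, correctly ranking 0.1% above 0.05% at 8 hours.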